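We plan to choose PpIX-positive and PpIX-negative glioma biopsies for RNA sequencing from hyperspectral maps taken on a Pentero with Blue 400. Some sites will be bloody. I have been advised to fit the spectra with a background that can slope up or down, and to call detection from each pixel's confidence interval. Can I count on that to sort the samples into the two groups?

You can use it to pick positives, but it cannot certify negatives. In cortex-like phantoms, spectral fitting reaches roughly tenfold lower PpIX than 620–650 nm integration, and it suppresses false signal from reflections. How much of that comes from the free slope is unknown. Uncertainty-based display shows less phantom background than concentration-scaled display, but hides about half the PpIX-containing pixels near the detection limit.

Do follow the advice, because this microscope's background can rise across 600–720 nm. Fit PpIX, photoproducts and b₀ + b₁(λ − 660)/60, allowing b₁ either sign. Obtain the 99.99% half-width h of the PpIX amplitude a from s²(AᵀA)⁻¹, where A is the design matrix and s² the residual variance. Accept sites where a exceeds h as positive.

A fixed concentration cutoff would not rescue the negative group, since going from 1% to 10% blood raises the phantom detection limit about thirtyfold. Clear the blood before imaging, and assign an undetected biopsy to that group only after an independent PpIX assay on part of it.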